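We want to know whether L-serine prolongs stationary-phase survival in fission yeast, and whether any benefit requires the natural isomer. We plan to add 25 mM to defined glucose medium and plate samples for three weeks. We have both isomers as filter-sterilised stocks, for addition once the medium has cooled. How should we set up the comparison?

Browning reactions between amino acid and glucose in the autoclave are the usual worry, but your stocks go in cold.

The larger issue is that your obvious control is itself a large chemical addition. If it helps too, subtracting it removes real benefit. In nematodes, unmetabolised mirror-image glucose can reproduce a response to ordinary glucose, shrinking the apparent effect. With D-serine as your only baseline, you might likewise discard a useful supplement.

In budding yeast, D-serine matches no treatment at 5 mM but extends life at 10–30 mM, less than L-serine and by an unknown route, despite being unable to replace it as a nutrient. For fission yeast this is only a suspicion. Test it by running each isomer at 5, 10 and 25 mM alongside unsupplemented cultures, with equimolar sorbitol to assess osmotic effects. Judge stereospecificity separately at every dose, and call D-serine inert only where it matches both controls.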